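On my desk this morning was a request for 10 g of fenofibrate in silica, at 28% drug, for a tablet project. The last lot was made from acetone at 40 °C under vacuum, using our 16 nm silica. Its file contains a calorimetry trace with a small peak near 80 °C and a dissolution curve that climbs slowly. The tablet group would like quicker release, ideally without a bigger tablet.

That peak suggests crystals outside the pores. Using less drug is tempting, but it enlarges the tablet, and 28% ought to fit this silica. My first suspect is the cool evaporation, which probably brings the drug out of solution before it can be adsorbed. I will change that before touching the loading.

I need the liquid itself hot, and under vacuum it would boil cool even in a hot bath. Powder from boiling acetone can deteriorate on storage, so I will use ethyl acetate.

I will dissolve 2.8 g of fenofibrate in 125 mL, add 7.2 g of silica, and boil off the solvent at 77 °C, vented to the atmosphere, at roughly 50 rpm. Once no free liquid shows, it gets 30 minutes below 10 mbar and a residual solvent test.

I cannot assume every silica behaves alike, so I will run old and new lots through two hours of non-sink dissolution. I also want diffraction and calorimetry, now and after storage. If crystals persist, then I will discuss lowering the loading.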